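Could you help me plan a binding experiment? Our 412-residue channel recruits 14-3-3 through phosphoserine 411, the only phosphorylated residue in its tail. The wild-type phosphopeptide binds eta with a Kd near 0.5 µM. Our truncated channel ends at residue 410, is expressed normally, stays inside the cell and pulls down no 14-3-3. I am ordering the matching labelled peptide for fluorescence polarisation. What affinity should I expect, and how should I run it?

Most people would expect no measurable binding and run a simple titration to confirm it, and that is the right plan here.

Cell assays can exaggerate a binding defect when a mutation keeps the serine but removes its neighbour. Phosphorylation and affinity then both suffer, so a synthetic phosphopeptide may be only about 3 to 25 times weaker than its parent and may even beat a functional native tail. Your channel ends at 410, however, so serine 411 itself is gone. There is no phosphate for synthesis to restore, and scaling from the parent's Kd does not apply.

1. Order the truncated peptide with the same starting residue and label as the wild type. Include phosphorylated wild type as the positive control and unphosphorylated wild type as the negative control.

2. Hold each peptide at about 10 nM and titrate eta from 1 nM to about 100 µM. Eta is usually a strong binder, which makes a negative result more informative.

3. Let the samples equilibrate, read them under the same conditions, and repeat with fresh dilutions.

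4. Fit the positive control to signal = baseline + amplitude × P/(Kd + P), where P is the eta concentration. A Kd near your earlier value shows that the protein and assay are working.

5. Compare the truncation with the negative control. Expect both to stay close to baseline. A slight shared rise at the highest concentrations can come from viscosity or nonspecific association.

6. If the curve is flat, report no detectable binding up to 100 µM. Do not force a Kd from it.

You need no kinase assay or phosphate-affinity gel for this mutant, because its tail has no site to measure. A flat curve with working controls supports the straightforward reading that the pull-down failed because the truncation destroyed the binding site.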